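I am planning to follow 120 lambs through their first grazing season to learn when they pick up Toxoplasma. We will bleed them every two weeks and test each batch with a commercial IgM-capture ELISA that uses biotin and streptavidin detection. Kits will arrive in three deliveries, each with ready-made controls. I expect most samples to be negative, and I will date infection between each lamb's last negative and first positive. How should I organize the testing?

Reserve wells on every plate for two sheep sera from outside the kit: one negative, and one independently confirmed as weakly but reliably positive for Toxoplasma IgM. Freeze enough aliquots for the season. Reject any plate on which the positive serum fails to read positive.

Your dates depend on trustworthy negatives, and ready-made controls may not guarantee them. Some consist of biotinylated IgM, which produces color without antigen or detection antibody. A delivery with either reagent spoiled would pass inspection and look like weeks without transmission. Nobody knows how widespread such controls are, so ask the supplier, or omit those two reagents and see whether the control signal remains.

Before starting each lot, test 8 to 10 characterized sera, including negative, weak and strong ones, beside the outgoing lot where possible. Plot your weak serum's optical density and cutoff ratio over time, and investigate values more than three standard deviations from the mean of good runs. Save leftover lamb serum so that rejected plates can be repeated with working reagents before you assign infection dates.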